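Anyone mapping a protein by deletion is inclined to trust a mutant that is made normally and still performs another task. Yet removing a large region can silence an intact segment beside it, possibly by changing its conformation, and the removed region is wrongly judged essential. Evidence of overall health does not exclude local collateral damage.

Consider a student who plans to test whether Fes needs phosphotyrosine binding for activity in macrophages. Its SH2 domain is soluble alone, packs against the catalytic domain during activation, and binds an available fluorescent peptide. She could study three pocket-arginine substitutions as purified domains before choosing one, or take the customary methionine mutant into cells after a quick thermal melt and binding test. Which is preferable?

The site to be altered shares its framework with another working site, so a disturbance can spread and be mistaken for the intended effect. Here the pocket stands for the deleted region, the kinase-facing surface for its neighbour, and the melt for the reassuring second task. The quick route could make binding seem indispensable when it is not.

The first route is better, provided that it resolves individual residues. The methionine mutant folds, but its activating surface is perturbed even when no ligand is present. The functional cost is uncertain, and other substitutions may or may not behave alike.

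She should label wild type and all three variants with ¹⁵N, and acquire ligand-free ¹H-¹⁵N HSQC spectra at the same pH, salt, temperature and concentration. Peaks that disappear, or shift about two standard deviations above background, are then checked against the interface residues of the active state. The mutant to take into macrophages is one that loses binding while leaving those residues undisturbed.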